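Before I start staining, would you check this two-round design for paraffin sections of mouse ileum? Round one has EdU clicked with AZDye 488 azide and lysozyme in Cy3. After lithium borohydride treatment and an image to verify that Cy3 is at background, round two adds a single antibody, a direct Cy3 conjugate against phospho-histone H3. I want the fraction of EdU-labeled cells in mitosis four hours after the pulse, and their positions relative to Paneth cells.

Most people would bleach, restain and read the new Cy3 image at face value, and that is correct for your design.

That habit misleads when a later antibody shares the channel of the clicked dye. AZDye 488 on EdU survives a double borohydride treatment in sections like yours, so a subsequent green stain can appear falsely positive in labeled nuclei. Your only new antibody is in Cy3, a channel that can be reused after bleaching, and green holds EdU throughout. You can follow the ordinary routine.

1. Stain round one with a nuclear counterstain and image well-oriented crypts. Save the stage positions so that you can return to the same cells.
2. Treat the sections with freshly made lithium borohydride at 1 mg/mL for 15 minutes, and wash.
3. Take your planned Cy3 verification image at the exposure you will use in round two. If lysozyme is still visible, repeat with fresh solution. Green nuclei at this stage are expected and need no further treatment.
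4. Apply the phospho-histone H3 conjugate, wash, and image the saved fields with the same settings for every mouse.
5. Align the rounds on the counterstain and outline the nuclei, including condensed mitotic chromosomes. Call EdU from the first round and phospho-histone H3 from the second, using your normal staining controls to set thresholds.
6. Identify mitotic cells by strong phospho-histone H3 staining and condensed chromatin. For each mouse, divide the number of EdU-positive mitotic cells by the total number of EdU-positive cells.
7. Locate Paneth cells in the first Cy3 image, and measure the distance from each labeled mitotic cell to the nearest one.

Keep the panel as you have designed it, and count the cells carrying both signals as true double positives.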